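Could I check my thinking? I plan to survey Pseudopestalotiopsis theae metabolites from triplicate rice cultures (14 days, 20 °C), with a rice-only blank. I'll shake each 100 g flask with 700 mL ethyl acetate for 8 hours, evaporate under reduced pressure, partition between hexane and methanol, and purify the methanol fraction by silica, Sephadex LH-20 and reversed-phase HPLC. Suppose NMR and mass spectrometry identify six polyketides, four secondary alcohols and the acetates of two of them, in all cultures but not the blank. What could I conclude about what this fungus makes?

Two acetates alongside their parent alcohols, from an ethyl acetate extract, make me ask whether the solvent supplied the acetyl groups. The rice blank wouldn't tell us, since it lacks those alcohols. But ethyl acetate is a poor acetyl donor, and secondary alcohols react sluggishly. Appreciable transesterification generally needs strong acid or base, prolonged heat, or a suitable enzyme. You have eight hours of shaking, presumably at room temperature, followed by evaporation under reduced pressure. Lipases can do it, though they work best as concentrated preparations in nearly dry solvent, and your culture makes a wet, crude mixture. Meanwhile, the fungus has had two weeks with acetyl-CoA available, and O-acetylation is routine in fungal polyketide biosynthesis. An alcohol accompanied by its acetate is just what I'd expect it to make.

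So I would report all six, including both acetates, as metabolites of this P. theae strain. Their presence in all three cultures and absence from the blank supports reproducible fungal production on rice after 14 days at 20 °C.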